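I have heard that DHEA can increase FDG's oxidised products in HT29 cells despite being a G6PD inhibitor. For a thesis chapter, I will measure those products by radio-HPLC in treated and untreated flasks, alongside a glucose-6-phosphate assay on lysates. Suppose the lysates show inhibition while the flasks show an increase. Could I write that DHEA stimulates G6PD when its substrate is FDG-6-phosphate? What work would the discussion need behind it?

You can offer that as one possibility. Lysates oxidise FDG-6-phosphate weakly with DHEA and undetectably without it, which fits a substrate-dependent drug effect. However, living cells differ from lysates in transport, substrate levels and regulation. A larger tracer supply or slower removal of the products could also explain an increase, and your two measurements would not separate these accounts.

First, establish the direction in your own cells and medium, since labs get differing results. Give intact cultures 100 µM DHEA or vehicle, either 1 h before FDG or with it. Label for 1 h, starting at 1 g/L glucose. Include 50 µM G6PDi-1, which also raises uptake and the oxidised share in HT29.

Second, report uptake per cell separately from the share of radioactivity in the phosphogluconolactone and phosphogluconate analogues, FD-PGL/PG1. An increase disqualifies that peak as a measure of inhibition under your conditions, without showing that inhibition failed. If nothing changes, verify that the drug is active and the peak is well above background before interpreting it. If the share drops, the conventional reading applies to that drug in your model.

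Third, identify the enzyme without drugs, as they may also affect H6PD. Transfect separate cultures with 12.5 nM siRNA pools against G6PD or H6PD, include a non-targeting control, confirm depletion by immunoblot, and label at 72 h. Expect G6PD knockdown to remove roughly two thirds of the share, because G6PD helps make these products. H6PD knockdown should change little.

You can skip a lysate assay with FDG-6-phosphate, which can miss oxidation that whole cells carry out.

If your results follow this pattern, write: "DHEA inhibited glucose-6-phosphate oxidation in lysates but increased the FD-PGL/PG1 share in cells. Possible explanations include a substrate-dependent effect, greater tracer supply and slower product removal." Then state G6PD's contribution firmly, citing your knockdowns.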